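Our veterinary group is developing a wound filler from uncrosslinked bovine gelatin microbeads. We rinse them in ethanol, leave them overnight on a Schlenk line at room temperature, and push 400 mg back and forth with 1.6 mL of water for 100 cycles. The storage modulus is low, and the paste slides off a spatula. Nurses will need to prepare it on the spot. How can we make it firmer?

Most people would add more powder, but that leaves a likely cause untouched. A night under high vacuum can slow the beads' water uptake even at room temperature. Only hydrated surfaces bond under shear, so your mixing may be nearly over before they become sticky.

Test this before reformulating. Prepare three syringes as usual and three in which the beads first stand in the water for an hour. Use the same bead size, trapped air and cycle count, then read the modulus straight after mixing. Firmer gels from the soaked set point to delayed hydration, and the existing stock should always get that hour.

Since your nurses cannot wait, change how you dry the next lot. Leave a thin, ventilated layer for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity. Bottle it once its weight is steady, with no pumping afterwards, and check that it absorbs 20 µL of water in about a second.

This advice rests on porcine gelatin, so let those checks decide whether it holds for yours.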